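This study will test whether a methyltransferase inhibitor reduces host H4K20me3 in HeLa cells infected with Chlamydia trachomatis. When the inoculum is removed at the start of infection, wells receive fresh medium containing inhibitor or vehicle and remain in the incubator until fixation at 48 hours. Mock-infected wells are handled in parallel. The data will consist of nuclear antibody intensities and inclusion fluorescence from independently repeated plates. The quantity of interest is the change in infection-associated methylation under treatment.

High nuclear intensities arise late in infection, when host metabolism shifts and demethylation slows in some cells. A medium change partway through, at around 24 hours, can partly suppress that rise. Designs that deliver a drug by such a change need untouched wells to reveal the lost signal.

Here, treatment begins with the infection, and the same medium stays on until fixation. The vehicle wells are never refed, so the standard inhibitor-versus-vehicle analysis will be used without additional feeding controls.

Nuclei will be segmented after DAPI-positive inclusions have been masked. Each well will be summarized by its mean intensity and by the percentage of nuclei above twice the mean of mock cells given the same treatment. Within each plate, we will calculate infected minus mock for vehicle and for inhibitor. The difference between those values will be the treatment effect, reported with a confidence interval across independent repeats.

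Inclusion fluorescence will be reported alongside it. If bacterial load also falls, lower methylation will not be attributed solely to a direct action on host enzymes.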